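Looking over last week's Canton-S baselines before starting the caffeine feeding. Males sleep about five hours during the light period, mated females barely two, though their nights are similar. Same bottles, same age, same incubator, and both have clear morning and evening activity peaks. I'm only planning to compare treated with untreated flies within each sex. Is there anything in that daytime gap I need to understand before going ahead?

No, that gap is normal, and you can go ahead. Canton-S males take a long midday siesta, while females sleep less by day, particularly after mating, when sex peptide shifts them towards feeding and egg laying. Similar nights and clear activity peaks are what you'd expect from healthy flies.

The one consequence is that females have little daytime sleep to lose, so a smaller daytime response wouldn't show that they are less sensitive to caffeine. Analyse day and night separately, with night sleep as your main readout, and report changes in minutes, since percentages mislead on a low baseline.

Keep mating status consistent, because virgins sleep more by day. Mated females also lay in the tubes, and after a few days larvae can churn the food and trip the beam. Sucrose-agar limits this, or you can use virgins throughout for longer runs.

If you haven't settled on a dose, 0.5 mg/ml is a reasonable start, with 0.25 and 1 mg/ml on either side and about 32 flies per group. Record two baseline days, then move everyone to fresh tubes just after lights-on, including the untreated flies, so that handling and fresh food affect both groups equally. Keep an eye on survival at the top dose, and exclude dying flies before scoring, since their immobility counts as sleep.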